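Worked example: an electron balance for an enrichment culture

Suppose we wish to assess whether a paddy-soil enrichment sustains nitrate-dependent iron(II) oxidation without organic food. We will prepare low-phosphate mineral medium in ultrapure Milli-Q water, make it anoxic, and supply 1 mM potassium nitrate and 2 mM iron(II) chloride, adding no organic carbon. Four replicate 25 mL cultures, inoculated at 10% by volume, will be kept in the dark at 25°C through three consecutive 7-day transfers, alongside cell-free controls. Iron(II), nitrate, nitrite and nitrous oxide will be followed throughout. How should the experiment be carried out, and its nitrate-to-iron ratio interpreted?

I'll start with the electrons available. Oxidising 2 mM iron(II) releases 2 mM electrons, enough to reduce 0.4 mM nitrate to dinitrogen, so nitrate is in excess.

Could organic traces in the water compete? Milli-Q water typically holds roughly 5 µg of carbon per litre, or 0.4 µM, yielding about 2 µM electrons. That is 0.1% of the iron's supply, and even tenfold worse water would be negligible. Soil organics carried in the inoculum could matter initially, but three transfers dilute them about a thousandfold, so I'd give the last passage most weight.

I'd buffer near neutrality with bicarbonate under N2/CO2, which also supplies inorganic carbon, and use clean, sealed bottles. I'd sample anoxically immediately after each inoculation and through the week, including precipitates in the iron assay. Because nitrite oxidises iron(II) during acid extraction, I'd use sulfamic acid to remove it, measuring nitrite separately. Nitrous oxide totals should include both headspace and liquid, and cell-free controls will show background losses.

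I'd then divide nitrate consumed by iron(II) oxidised, expecting 0.20 for dinitrogen, 0.25 for nitrous oxide or 0.50 for nitrite, weighted by the products found. Carbon fixation lowers these slightly, whereas a persistent excess suggests another electron donor. Undiminished oxidation through the third transfer, with a matching ratio and inactive controls, would support sustained nitrate-dependent iron(II) oxidation without organic food. The design is sound for that purpose, while labelled bicarbonate uptake would directly demonstrate carbon fixation.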